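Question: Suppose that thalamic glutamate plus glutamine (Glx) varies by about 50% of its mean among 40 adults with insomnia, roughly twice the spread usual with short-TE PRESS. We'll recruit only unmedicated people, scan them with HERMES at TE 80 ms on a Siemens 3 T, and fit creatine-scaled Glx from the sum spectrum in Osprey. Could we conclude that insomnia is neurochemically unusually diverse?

Best answer: Differing prescriptions would be most readers' first objection, but your participants won't be taking any.

The difficulty is that you'd be comparing spreads obtained by different methods. Observed spread combines biology with measurement error, and the error probably grows when a weak signal has to be picked out from overlapping ones. A lower mean also inflates any spread expressed as a percentage.

Long-TE Glx in the sum fits that description, so you could credit insomnia with variation that your method supplies. A thalamic coefficient of variation (CV) of 50% would be unremarkable. Despite avoiding subtraction, the sum can give 43–70%, versus 28–42% for the GABA difference spectrum, and can correlate with linewidth. Neither reliably identifies the same high and low individuals as PRESS, and rescaling can't repair that.

This isn't seen in every lab, so check it. Add same-voxel short-TE PRESS as your primary measure, and scan matched good sleepers identically. Before unblinding, calculate all three CVs and their linewidth correlations. Extra variation in the same people suggests noise. Claim greater diversity only if patients vary more than controls on PRESS, allowing for spectral quality.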